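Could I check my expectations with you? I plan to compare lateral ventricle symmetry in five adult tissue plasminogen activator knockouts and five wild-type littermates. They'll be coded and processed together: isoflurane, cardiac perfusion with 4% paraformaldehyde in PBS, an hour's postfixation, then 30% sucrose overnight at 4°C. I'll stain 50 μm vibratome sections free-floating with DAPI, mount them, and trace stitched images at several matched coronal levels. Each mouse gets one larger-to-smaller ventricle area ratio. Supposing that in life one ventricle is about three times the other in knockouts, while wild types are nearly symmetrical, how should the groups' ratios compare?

The obvious expectation is a ratio near 3 in knockouts and near 1 in wild types. What gives me pause is that ventricles are fluid spaces separated by a thin septum, so perfusion, sucrose, cutting and mounting can all change their shape. Could that manufacture or erase your difference?

To do so, it would have to alter one side roughly threefold relative to the other, across several levels, and mainly in one genotype. Fixative and sucrose reach both hemispheres, so shrinkage should largely cancel in a within-animal ratio. A fold or torn septum affects individual sections and is usually visible with DAPI. A slightly oblique cut adds some asymmetry, but coded littermates processed together share that risk. These effects should add scatter that is modest beside a threefold difference.

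So the obvious expectation holds. Knockouts should come out at roughly 3, and wild types a little above 1, because dividing larger by smaller turns any noise into a value over 1. Five mice per group should separate clearly.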